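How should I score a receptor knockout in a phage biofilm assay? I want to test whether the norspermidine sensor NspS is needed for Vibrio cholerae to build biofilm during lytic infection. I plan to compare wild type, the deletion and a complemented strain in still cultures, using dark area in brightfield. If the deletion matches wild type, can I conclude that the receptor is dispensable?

Check what is being counted first. At least one phage makes norspermidine-signaling mutants form aggregates that wild type does not. Cells lacking the matrix polysaccharide VPS also form them, so dark area could include clumps that say nothing about your receptor's control of matrix.

Infect ∆vpsL alongside your strains, image the entire run, and inspect its masks. If it scores almost nothing, keep your pipeline. Otherwise, cap object area in every well to remove its aggregates while retaining wild-type biofilms, or label matrix if their sizes overlap. Judge the knockout once that control reads near zero.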